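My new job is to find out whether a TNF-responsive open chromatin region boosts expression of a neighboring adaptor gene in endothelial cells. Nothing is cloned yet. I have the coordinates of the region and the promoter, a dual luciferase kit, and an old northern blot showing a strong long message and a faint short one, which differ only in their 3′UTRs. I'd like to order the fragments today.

The natural first move is to put promoter and region into our stock vector and look for more light. But that vector's SV40 polyadenylation site is already almost fully efficient. If this region helps transcripts get cleaved at a weak site, output could stay flat. The faint short band makes that worth testing, although few enhancers have been examined this way.

So I'll order one more fragment, roughly 100 bp spanning the annotated proximal site and its flanking processing elements. A whole UTR would bring in stability effects. With the native promoter throughout, I'll build SV40 reporters without and with the region (A, B), and the same pair with the proximal site fully replacing SV40 (C, D).

Using equimolar DNA and normalized activities, I'll report B/A for transcription, (D/B)/(C/A) for processing, and D/C for net output. Real processing gains should lower read-through without altering half-life or start site.

I'll also order deletion guides and compare long-to-total mRNA with and without TNF, because isoforms can shift while total message and protein barely move.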